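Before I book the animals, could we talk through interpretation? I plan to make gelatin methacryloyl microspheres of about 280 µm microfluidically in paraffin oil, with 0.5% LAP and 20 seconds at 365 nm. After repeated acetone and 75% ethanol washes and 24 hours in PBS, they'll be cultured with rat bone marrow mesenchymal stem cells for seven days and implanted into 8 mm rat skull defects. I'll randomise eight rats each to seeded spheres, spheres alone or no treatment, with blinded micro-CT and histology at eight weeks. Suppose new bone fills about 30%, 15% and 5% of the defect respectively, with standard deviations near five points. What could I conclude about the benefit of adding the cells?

The comparison that matters is seeded spheres against spheres alone, since both share the material, preparation and surgery. The difference is 15 percentage points. With eight rats per group and standard deviations of five, its standard error is about 2.5 points, giving a 95% confidence interval of roughly 10 to 20.

Residual oil, solvent or photoinitiator might not cancel between these groups, because it could harm the seeded cells as well as the host. However, the cells arrive after the ultraviolet exposure and washes. Acetone removes oil, while acetone, ethanol and LAP diffuse out of a hydrogel with a 140 µm radius in roughly minutes, against 24 hours in PBS and a further week in medium. Substantial toxicity is therefore unlikely. It would also tend to shrink the benefit of cells, so it could not explain the advantage seen.

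The week of culture is another possible difference. Seeded spheres take up serum proteins and, in osteogenic medium, might acquire some mineral that micro-CT would count. To account for the result, this would have to match the whole 15-point gain, which exceeds the effect of the scaffold itself. That is implausible, because unseeded spheres are soaked in blood proteins at implantation, a week produces little mineral, and histology distinguishes bone from calcified gel. Holding the control spheres in the same medium and implanting equal volumes would cheaply remove the remaining difference.

These results would support the conclusion that seeding with the cells improves repair at eight weeks, adding about 15 points and roughly doubling bone fill relative to spheres alone, which themselves add about 10 points over no treatment. The benefit belongs to the cells together with the matrix they deposit during culture. The design does not show whether they become bone or stimulate host cells, and 30% fill remains partial healing, but it suits the question asked.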